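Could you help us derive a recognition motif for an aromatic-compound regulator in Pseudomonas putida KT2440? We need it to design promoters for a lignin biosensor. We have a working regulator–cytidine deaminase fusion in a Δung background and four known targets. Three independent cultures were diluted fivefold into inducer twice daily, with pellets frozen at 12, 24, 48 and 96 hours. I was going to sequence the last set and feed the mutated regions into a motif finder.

Screen all four harvests first, and build the motif from the one with the most editing. I expect that to be 24 hours, although the timing is not established for every regulator.

Your oldest cultures may give the shortest site list. Despite being heritable, edits can become rarer across promoters after the first day, even with transfers as mild as yours, probably because less mutated cells take over. Faint sites then drop below detection, leaving the motif finder too few examples.

1. Sanger-sequence the known targets from each pellet and plot each promoter's highest edited fraction against time.
2. Sequence all three cultures from the maximum at approximately 100-fold depth.
3. Keep C-to-T and G-to-A calls common to all three. Exclude anything in parent, empty-vector or deaminase-only controls, and flag sites shared with unrelated regulators.
4. Run motif discovery on windows extending 100 bases each way from promoter edits. Do not weight them by editing frequency, which does not report affinity.
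5. Verify binding, for example by gel shift, before designing sensor promoters.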